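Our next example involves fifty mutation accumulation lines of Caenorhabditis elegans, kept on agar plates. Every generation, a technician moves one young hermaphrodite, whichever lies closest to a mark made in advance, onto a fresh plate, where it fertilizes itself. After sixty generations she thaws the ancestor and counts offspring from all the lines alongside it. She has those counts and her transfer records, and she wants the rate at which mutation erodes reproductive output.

Now, agar plates and repeated picking may remind you of a difficulty with bacteria. A bacterial colony holds many generations of descendants, with growing cells at the rim and starved cells inside. Touch the same region at every transfer and you select among those descendants, with the center tending to yield slower, more stress-tolerant lines. That is why we suspend and mix a whole bacterial colony before passing it on.

But look at what this technician moves. It is one whole animal, every generation. No colony develops between her bottlenecks, so she has no colony region to favor and nothing to resuspend. Her transfers are fine as they stand.

She can therefore do the ordinary calculation. Divide each line's mean offspring count by the ancestor's, average those ratios, subtract the average from one, and divide by sixty. That gives the average decline per generation as a fraction of ancestral output. For the uncertainty, she treats lines as the replicates and includes the error in the ancestral mean. She should also report any lost lines, since lethal and sterilizing mutations escape this estimate.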